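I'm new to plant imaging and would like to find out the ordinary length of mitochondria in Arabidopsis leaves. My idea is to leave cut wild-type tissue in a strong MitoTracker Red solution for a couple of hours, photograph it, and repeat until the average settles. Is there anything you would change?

Yes, change the preparation. Your procedure gives longer mitochondria than are seen in unstained leaves with a fluorescent reporter. The average can settle nicely on an inflated value, because each repeat carries the same bias. Simply diluting the dye is no guarantee, as the soak itself may be the cause.

Get seed of a mitochondrial reporter line, such as SHMT-roGFP2. Have the microscope ready before you cut, leave out the dye and the incubation, and mount and image each leaf in under four minutes. Use those pictures for your ordinary length.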